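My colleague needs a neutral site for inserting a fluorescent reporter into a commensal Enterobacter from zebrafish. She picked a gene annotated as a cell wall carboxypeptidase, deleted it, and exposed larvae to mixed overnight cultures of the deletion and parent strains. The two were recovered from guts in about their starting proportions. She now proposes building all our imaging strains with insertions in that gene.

The site has not yet been shown to be neutral. Losing a wall enzyme can deform dividing cells while sparing stationary ones, so her inoculum could have hidden a severe handicap that every reporter strain would inherit. This has little direct evidence across species, but she can check it. She should run one competition from exponential cultures and another from overnight cultures, with equal viable doses. Each larva's mutant-to-parent ratio should be divided by the plated ratio of the mixture it received. Construction should wait until both groups give values near one.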